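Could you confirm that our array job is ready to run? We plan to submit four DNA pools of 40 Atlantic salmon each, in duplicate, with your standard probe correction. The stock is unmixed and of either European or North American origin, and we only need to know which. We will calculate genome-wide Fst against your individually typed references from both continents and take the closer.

Your replicates all depend on reading frequencies from mixed DNA, and repeats of one method can agree while carrying a common bias. Here that bias may well occur. Pools can raise salmon Fst by something like 0.01 even after correction, probably in part by missing rare alleles. When the frequencies feed a simulation of hybrid detection, that makes the panel look more powerful than it is.

To mislead you, however, the error would have to reverse which reference is nearer. European and North American salmon are deeply diverged, so an unmixed stock's two distances will differ by many times that amount. Both values could be slightly high and still point to the same continent.

Please send the pools as planned. We will apply the standard correction, and you can take the lower Fst as your answer.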